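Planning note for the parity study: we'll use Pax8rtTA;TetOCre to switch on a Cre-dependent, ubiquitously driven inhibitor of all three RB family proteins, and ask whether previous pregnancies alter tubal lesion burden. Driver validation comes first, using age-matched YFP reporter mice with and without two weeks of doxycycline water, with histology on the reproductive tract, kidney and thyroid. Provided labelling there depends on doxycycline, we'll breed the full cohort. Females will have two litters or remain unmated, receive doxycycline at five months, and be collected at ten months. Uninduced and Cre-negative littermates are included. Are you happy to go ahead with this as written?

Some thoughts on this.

The comparison needs mice to stay healthy through two litters and on to ten months, with the inhibitor silent until five. Recombination is permanent, and the inhibitor's promoter works almost anywhere, so any cell that ever makes enough Cre will pass active inhibitor to its descendants. Kidney, thyroid and reproductive tract are the obvious Pax8 sites, and the validation covers them. It says nothing about stray TetOCre activity elsewhere.

YFP also gives a cell no advantage, whereas losing RB family function can turn a few recombined cells into a large population. Where would that matter most? Liver can be targeted by this driver, but hepatocyte tumours would probably be slow. Thymic epithelium worries me more. RB family activity restrains its growth, and releasing that restraint can enlarge the whole thymus until it compresses the lungs. A small epithelial population supports a huge number of thymocytes, so modest recombination could be amplified greatly, in an organ nobody plans to examine.

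If that happens without doxycycline, females could become ill during breeding or before induction. If it follows induction, five months is ample time for trouble. Pregnancy itself temporarily shrinks the thymus, so losses might also differ between arms and bias which animals reach tubal scoring. Uninduced and Cre-negative littermates would reveal the problem, but only once the cohort had been paid for.

I can't be certain this cross recombines in thymus, but I consider early illness from thymic overgrowth a substantial risk that a clean result in those three tissues would not exclude. I wouldn't approve the full breeding on that criterion. I'd first age a small group carrying the actual inhibitor and both driver transgenes, with and without doxycycline, on the intended schedule, watching breathing and including thymus weight and histology at necropsy. The cohort can follow if they reach ten months in good health.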